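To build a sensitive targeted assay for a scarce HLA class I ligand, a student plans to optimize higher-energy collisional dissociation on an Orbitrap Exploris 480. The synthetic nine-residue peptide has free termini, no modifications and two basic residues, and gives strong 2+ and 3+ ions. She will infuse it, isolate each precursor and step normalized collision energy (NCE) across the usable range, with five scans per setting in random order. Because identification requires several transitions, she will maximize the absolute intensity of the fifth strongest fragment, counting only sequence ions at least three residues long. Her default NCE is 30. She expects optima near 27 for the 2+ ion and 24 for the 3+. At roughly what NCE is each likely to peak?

Your default of 30, and values slightly below it, come from identifying tryptic peptides. Those typically have one basic residue at the C terminus and a spare proton to drive cleavage, and their search scores reward broad coverage, including short fragments. Both your peptide and your objective differ from that.

Your score is the absolute intensity of the fifth strongest fragment of at least three residues. It should rise until most of the precursor has been converted, then fall as the longer b and y ions break again into short, internal and immonium ions, which you do not count. The peak should therefore lie near the lowest energy that consumes most of the precursor while opening five channels. Needing five pushes it somewhat above the optimum for the single easiest cleavage. Randomized, repeated scans take care of spray drift, so the main question is how easily each precursor breaks.

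In the 2+ ion, two basic residues can hold both protons, and some energy is needed to move one onto the backbone. That offsets the preference for gentle conditions, so your estimate of 27 is reasonable. The identity of the residues matters, however. Two arginines could push the optimum above 30, whereas lysine or histidine could bring it toward 20.

The 3+ ion has one more proton than it has basic side chains, and three charges packed into nine residues repel each other strongly. That proton moves readily and the cleavage barrier drops. Does the normalization compensate? It adjusts the voltage for m/z and charge, but it knows nothing about proton mobility. Because collision energy is voltage multiplied by charge, the 3+ ion still receives about as much energy as the 2+ at the same NCE, or more, despite being much more fragile. At 24, I would expect the precursor to be largely gone and many useful fragments, especially doubly charged ones, to be breaking down already. A gap of only three units looks too small.

Without the sequence these remain estimates, but I expect the 2+ to peak in the mid to upper 20s and the 3+ near 15, plausibly anywhere from 10 to 20. Run the sweep as planned, making sure it extends below 10 so that the 3+ maximum is bracketed.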